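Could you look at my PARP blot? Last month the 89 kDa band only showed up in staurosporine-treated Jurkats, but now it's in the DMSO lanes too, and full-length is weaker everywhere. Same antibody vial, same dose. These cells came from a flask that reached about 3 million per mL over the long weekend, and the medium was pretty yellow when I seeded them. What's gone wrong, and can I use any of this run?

Your cells were almost certainly dying before you treated them. Jurkats do best below about 1 million per mL, and 3 million in spent medium can trigger apoptosis, explaining both the cleaved band in DMSO and the weaker full-length PARP.

Thaw a fresh vial, or spin the survivors into fresh medium and give them about a week at 0.2 to 1 million per mL. Split the day before treatment, check that viability is around 95%, and seed at 0.5 million per mL. Before long weekends, dilute to about 0.1 million.

On the repeat, include cells harvested at time zero and an untreated well alongside DMSO, plus last month's control lysate if you have it. Cleavage at time zero means the culture is still unhealthy, so start from another vial. Cleavage only with DMSO points to the solvent, so use a fresh aliquot at 0.1% or less. If the old lysate still looks clean, your antibody and blotting are fine.

I wouldn't quantify this run or count it as a replicate, even if staurosporine increased cleavage, because stressed cells may respond differently and baseline subtraction won't correct that. Keep the treated lysate as a positive control for cleaved PARP, and repeat anything else you seeded from that flask.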